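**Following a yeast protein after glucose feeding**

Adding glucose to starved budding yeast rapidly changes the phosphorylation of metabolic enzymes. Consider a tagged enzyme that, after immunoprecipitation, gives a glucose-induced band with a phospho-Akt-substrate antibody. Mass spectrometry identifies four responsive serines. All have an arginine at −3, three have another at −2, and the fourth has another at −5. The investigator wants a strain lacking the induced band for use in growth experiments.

Plan a series of combined substitutions that extends to all four serines. Mutating only the perfect Akt match will probably leave a band, since the antibody can also bind PKA-type sites lacking the distant arginine. Closeness to the consensus cannot tell you how much signal will remain.

First check the peptide map for gaps that could conceal further basic sites. Blot wild type, each single mutant and the combinations before and after feeding, and normalize to total recovered enzyme. Then calculate:

Retained fraction = (fed mutant − starved mutant) / (fed wild type − starved wild type).

Add substitutions until induction reaches background, and verify that the resulting enzyme is still active. This implicates the group of sites, while restoring them one at a time shows which are detected. Confirm phosphorylation on the native enzyme with mutant-validated, site-specific antibodies, and identify the kinase through separate pathway perturbations.

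Evidence for this mutant behaviour is limited and qualitative, so let the series determine how many substitutions this enzyme needs.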